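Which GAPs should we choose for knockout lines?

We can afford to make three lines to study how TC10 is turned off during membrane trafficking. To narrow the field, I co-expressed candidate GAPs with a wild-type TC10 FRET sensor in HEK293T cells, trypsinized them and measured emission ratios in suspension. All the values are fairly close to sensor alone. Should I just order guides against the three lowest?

Hold the order, because that ranking may be mostly noise. Trypsinizing these cells is enough to bring the TC10 sensor from nearly fully active down to baseline, where even a strong GAP has little effect.

Repeat the measurement on undisturbed monolayers in a bottom-reading plate reader, including active and inactive mutant sensors. Confirm that sensor alone reads near the active mutant and that p50RhoGAP lowers it. Then pick knockout targets from candidates that reduce the blank-subtracted acceptor/donor ratio across at least three transfections. Reserve your suspension assay for finding GEFs.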